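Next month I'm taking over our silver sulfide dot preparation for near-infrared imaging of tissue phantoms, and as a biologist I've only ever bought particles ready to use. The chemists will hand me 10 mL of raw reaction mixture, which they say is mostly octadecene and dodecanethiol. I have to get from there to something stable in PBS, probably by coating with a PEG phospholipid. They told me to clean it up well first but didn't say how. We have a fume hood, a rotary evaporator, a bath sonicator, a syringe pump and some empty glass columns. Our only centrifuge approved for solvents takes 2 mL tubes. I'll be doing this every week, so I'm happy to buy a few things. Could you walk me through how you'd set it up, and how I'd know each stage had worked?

I'd precipitate small portions in your centrifuge, then coat by film hydration. Start with 1 mL of crude, working in the hood.

- Split between four tubes, add 1.5 mL of 1:1 acetone/ethanol each, and spin at 10,000 g for five minutes. Expect dark pellets under pale liquid.
- Redisperse each in 0.2 mL of toluene and precipitate again, twice. Pellets should no longer look oily.
- Dissolve in chloroform, dry and weigh an aliquot, then add 5 to 10 mg of DSPE-PEG2000 per mg of dots.
- Rotary evaporate, add 2 mL of water at 60 °C, and sonicate until clear brown. Cloudiness suggests leftover oil or insufficient lipid.
- Add concentrated PBS to 1× and filter at 0.22 µm. The colour should pass through, with no settling or fading fluorescence overnight.

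For all 10 mL, precipitate and filter onto Celite in a column, wash with acetone, and elute with toluene. Reusable octadecyl-silanized glass beads might instead replace the first spin. Load those with methanol so the oil and dots coat them (precipitated dots won't stick), then wash with methanol and briefly ethanol before eluting. This is untested for your dots, so first check in a vial that the beads turn brown.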